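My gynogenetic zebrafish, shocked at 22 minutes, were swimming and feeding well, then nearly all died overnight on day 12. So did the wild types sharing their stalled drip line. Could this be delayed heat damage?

Almost certainly not. The wild types died the same night without being shocked, so the stalled drip line is the likely cause. In a small, fed nursery tank, oxygen can fall quickly once flow stops, with ammonia buildup or cooling adding to the stress. Heat shock damage mostly shows in the first few days, and wouldn't kill both groups at once.

1. Move survivors into clean, aerated system water at about 28 °C, and feed lightly for a day.
2. If the old water remains, compare its oxygen, ammonia, nitrite, pH and temperature with a running tank. Normal readings after flow has resumed won't rule out an overnight problem.
3. Check larvae on other lines. If they are healthy, the fault was local. If they are also dying, investigate the system water and shared food, and have freshly affected larvae examined for infection.
4. Clear or replace the line, clean the outlet screens and confirm that every tank is dripping after the last feed each day.

Keep the 22-minute shock as it is, since getting swimming, feeding larvae shows that it is working. Next time, siphon off leftover food daily and split each valuable clutch between two tanks on separate lines, so that one blockage can't take them all.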